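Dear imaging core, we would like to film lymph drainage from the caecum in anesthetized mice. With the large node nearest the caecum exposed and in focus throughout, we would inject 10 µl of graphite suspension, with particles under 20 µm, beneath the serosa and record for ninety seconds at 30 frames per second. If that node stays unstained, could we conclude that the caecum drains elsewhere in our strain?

You are unlikely to miss a brief passage of colour, given that the node will be on camera continuously.

However, you would be ruling out a connection because one material failed to cross it. A channel can carry fluid perfectly well while something suspended in that fluid is left behind.

Graphite is left behind in the mouse intestinal subserosa, forming a deposit without visible drainage. Your film could thus suggest unusual anatomy in an entirely ordinary strain.

Please bring black Chinese calligraphy ink, ideally AMI, which stays local and marks the node within seconds. India ink is no substitute, as it behaves like graphite, although the reason is unsettled. Evans blue and Chicago blue at 2% do travel, but too broadly for this assignment.

We will begin with 10 µl of undiluted ink in the ileum of a pilot mouse. If the spot remains compact and a lymphatic and node blacken within a minute, we will film your caecal injections with that bottle.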